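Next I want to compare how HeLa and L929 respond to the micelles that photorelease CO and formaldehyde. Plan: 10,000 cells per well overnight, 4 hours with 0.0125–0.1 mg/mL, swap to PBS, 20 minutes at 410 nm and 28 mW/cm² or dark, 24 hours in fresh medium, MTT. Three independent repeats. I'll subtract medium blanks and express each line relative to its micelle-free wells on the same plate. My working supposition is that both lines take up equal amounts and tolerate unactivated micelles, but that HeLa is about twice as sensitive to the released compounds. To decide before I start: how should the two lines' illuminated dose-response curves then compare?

The light dose is substantial: 28 mW/cm² for 1,200 seconds is about 34 J/cm², at a wavelength absorbed by cellular porphyrins and flavins. That could lower the MTT signal somewhat without any micelles, and not necessarily by the same amount in both lines.

To distort the comparison, though, that loss would have to be counted as a micelle effect, or be so severe that little signal remained. Each line is expressed relative to its own micelle-free wells on the same plate, which receive the same light and PBS exposure. If light alone left HeLa at 85% and L929 at 95%, each value would simply become that line's 100%. Illuminating in PBS also removes the riboflavin in medium, a major source of light-generated peroxide, so wholesale killing is unlikely. Light toxicity should not change the prediction.

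With equal uptake and illumination, both lines receive about the same amount of CO and formaldehyde at each concentration. Both illuminated curves should fall as the dose rises, with HeLa shifted to the left by about twofold, or 0.3 units on a log10 axis. HeLa at a given concentration should resemble L929 at twice that concentration. In a twofold series that is one dilution step, so HeLa at 0.025 mg/mL should roughly match L929 at 0.05 mg/mL.

This does not mean that HeLa viability will be half that of L929 at every dose. The gap should be widest where the curves are steep, and narrower where both lines are barely affected or mostly dead. The dark curves should stay near 100% throughout.

I'll fit each independent repeat and compare IC50 values, reporting L929 as above 0.1 mg/mL if it never falls to half. The expected result is a HeLa IC50 about half that of L929.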